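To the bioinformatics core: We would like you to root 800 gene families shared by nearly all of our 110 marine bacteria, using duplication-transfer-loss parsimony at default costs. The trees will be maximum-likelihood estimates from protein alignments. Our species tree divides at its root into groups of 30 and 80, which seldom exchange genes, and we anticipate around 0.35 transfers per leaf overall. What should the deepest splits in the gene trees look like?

Reply: You are asking a count of events to identify the beginning of a heavily reshuffled history. With enough reshuffling, the cheapest account says little about where things began, perhaps because so many accounts fit almost equally well.

Your families ought to divide roughly as the species do, giving a ratio of smaller to larger root clade near 0.38. At your transfer rate, however, reconciliation pushes roots toward the tips. Expect many trees with one or a few sequences set against all the rest, which could be misread as a collection of ancient lineages.

We recommend rooting all 800 by minimal ancestor deviation (MAD). It works from branch lengths, and suffers little from transfer or reconstruction error, although it does suffer from unequal rates. We would then count transfers on those rooted trees, and use reconciliation to reroot only families with up to about 0.05 per leaf. For these we would set loss to 1, duplication to 2 and transfer to 5 instead of 3. The higher price improves rooting even when transfers are frequent, but cannot rescue families at 0.35. Finally, we would check the clade ratios, which should lie near 0.38, as indirect support for the roots.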